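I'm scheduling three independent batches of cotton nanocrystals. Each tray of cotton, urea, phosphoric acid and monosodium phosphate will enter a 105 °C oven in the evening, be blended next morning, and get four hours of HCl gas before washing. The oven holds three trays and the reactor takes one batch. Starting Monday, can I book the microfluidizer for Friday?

That timetable moves crude material onward by the clock. If a slow reaction hasn't finished at the handover, its remaining ingredients are exposed to the next reagent, and every replicate inherits the same fault.

One night probably leaves over half your urea. Cotton at that stage, however dry and white, blackens almost immediately in HCl gas, apparently because of urea or its products. Since this is permanent, you would reach Friday with three spoiled batches.

Build the week around a cure of about 72 hours. Start three separately mixed trays on Monday, with ventilation, and weigh each until its mass nearly stops falling, at about half the initial dry solids. On Thursday, check a little from each in the gas, curing longer if any blackens. Hydrolyze on Thursday and Friday, and book the microfluidizer for the following week.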